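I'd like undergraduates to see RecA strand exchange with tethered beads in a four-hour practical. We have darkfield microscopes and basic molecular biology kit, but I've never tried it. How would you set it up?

I'd use bead release, since students only need to count jiggling beads. Give the target single-stranded tails, because short blunt duplexes can barely react in this assay at pH 7.5. From M13, amplify a 400 nucleotide 5′ digoxigenin strand complementary to commercial M13 ssDNA, and a nested 5′ biotin partner that leaves 35 to 40 nucleotides bare at each end. In each PCR, phosphorylate the other primer and remove its strand with lambda exonuclease, then anneal the two and gel-purify. Exchange with M13 ssDNA frees the bead.

1. Beforehand, coat double-sided tape chambers with 20 µg/ml anti-digoxigenin and block with 1 mg/ml casein.
2. Have students add roughly 100 pM DNA, then 200 to 300 nm streptavidin beads, allowing 15 minutes and a wash for each. Aim for 50 tethers per field.
3. Incubate 2 µM E. coli RecA with ssDNA (4 µM nucleotides) for ten minutes at 37 °C in 25 mM Tris-acetate pH 7.5, 10 mM magnesium acetate, 1 mM DTT, 2 mM ATP and a phosphocreatine/creatine kinase regeneration system. Add 0.4 µM SSB halfway through.
4. Flow this in gently, alongside controls with no RecA and with unrelated ssDNA.
5. Keep slides warm and humid, and record the same fields every five minutes for an hour, counting only mobile tethers. Expect only partial release.

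That takes under three and a half hours, leaving time to pool results. Pilot it a few weeks ahead, checking exchange on a gel first and then titrating the DNA, because sticky surfaces are the usual obstacle. Keep spare tethered chambers and your pilot movies for groups whose slides fail.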